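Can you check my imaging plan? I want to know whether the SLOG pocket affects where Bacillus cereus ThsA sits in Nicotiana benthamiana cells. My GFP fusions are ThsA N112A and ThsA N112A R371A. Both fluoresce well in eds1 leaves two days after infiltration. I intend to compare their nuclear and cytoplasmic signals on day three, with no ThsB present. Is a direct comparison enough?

A hasty verdict would blame any difference on R371A draining NAD+ and injuring the cells. That risk arises when ThsA can still catalyze, because pocket mutations can switch it on in leaves. Both your fusions carry N112A, which disables the NADase, so compare them directly.

Infiltrate opposite leaf halves at equal density on several plants, and confirm intact fusions at similar levels by immunoblot. Image with identical, nonsaturating settings. Subtract background, divide nuclear by cytoplasmic intensity, and compare the paired ratios, treating each plant as one replicate.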